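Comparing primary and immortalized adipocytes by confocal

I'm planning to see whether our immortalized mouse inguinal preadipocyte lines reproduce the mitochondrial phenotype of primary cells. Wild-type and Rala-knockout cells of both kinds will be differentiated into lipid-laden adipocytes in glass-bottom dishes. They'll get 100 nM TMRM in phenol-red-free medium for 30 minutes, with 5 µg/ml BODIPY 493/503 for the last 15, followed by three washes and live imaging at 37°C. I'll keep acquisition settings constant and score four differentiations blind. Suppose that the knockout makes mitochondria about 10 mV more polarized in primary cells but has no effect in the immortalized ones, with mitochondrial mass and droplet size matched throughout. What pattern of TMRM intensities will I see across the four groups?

TMRM is a membrane-permeant cation that accumulates in mitochondria according to their potential. At 37°C, equilibrium accumulation rises tenfold for about every 61.5 mV, so an extra 10 mV gives roughly 1.45 times as much dye in the matrix. With mitochondrial mass matched, that should appear as greater fluorescence. Matched droplet size means that dye retention in lipid and displacement of cytoplasm should be similar across groups, and BODIPY's green emission is readily separated from TMRM by sequential acquisition.

The detail most worth weighing is the 100 nM loading concentration, which is near the range where TMRM begins to quench itself inside mitochondria. To erase the difference, quenching would have to be strong enough that extra dye produced no extra light. That is unlikely after a 30-minute load and three washes, which lower the dye content before imaging. Mild quenching or incomplete equilibration could shrink the difference, but should leave its direction intact. Dye will gradually leak out after washing, so keep the interval before imaging consistent, as you would the acquisition settings.

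The informative comparison is knockout against wild type within each kind of cell. Your assumptions do not fix the relative baseline potentials of primary and immortalized cells, and their dye uptake may also differ, so the two wild-type groups need not be equally bright. Use each differentiation as one replicate and compare the knockout-to-wild-type ratios.

You should see primary knockout adipocytes brighter than primary wild-type cells, by roughly 45% in the ideal case and probably somewhat less in practice. Immortalized knockout and wild-type cells should have about the same intensity as each other. If the two wild types share a baseline, that gives three similar groups and one brighter primary knockout group, correctly showing that the immortalized lines do not reproduce the phenotype.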